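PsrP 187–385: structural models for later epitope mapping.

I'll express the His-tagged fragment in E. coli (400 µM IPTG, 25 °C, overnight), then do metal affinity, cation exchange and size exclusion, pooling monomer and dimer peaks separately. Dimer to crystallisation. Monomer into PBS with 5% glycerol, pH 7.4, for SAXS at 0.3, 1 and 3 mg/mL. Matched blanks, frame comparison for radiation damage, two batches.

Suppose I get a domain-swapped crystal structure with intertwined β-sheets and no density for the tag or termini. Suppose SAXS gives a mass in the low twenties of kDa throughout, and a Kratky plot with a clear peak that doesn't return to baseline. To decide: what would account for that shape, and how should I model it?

The shape indicates a folded monomeric core with flexible termini and tag, and I should model it as an ensemble. The core gives the Kratky peak, while disordered tails keep the curve above baseline, consistent with their missing crystal density.

Could the monomer pool have re-formed dimers after size exclusion? About 200 residues plus tag should weigh roughly 22–23 kDa, matching the SAXS mass across a tenfold concentration range. Appreciable re-equilibration would raise that mass, especially at 3 mg/mL. Exchanging intertwined β-strands also requires substantial unfolding and should be slow in PBS. I can treat the sample as monomeric.

I'll build a closed monomer from the crystal structure by reassigning the swapped strands to one chain and rebuilding the hinge. Keeping that core rigid, I'll add the missing termini and tag as flexible segments in EOM and fit the merged curve. I'll report χ², residuals and the selected Rg and Dmax distributions against the starting pool. For epitope mapping, the core supplies candidate conformational surfaces and the tails supply candidate linear epitopes.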